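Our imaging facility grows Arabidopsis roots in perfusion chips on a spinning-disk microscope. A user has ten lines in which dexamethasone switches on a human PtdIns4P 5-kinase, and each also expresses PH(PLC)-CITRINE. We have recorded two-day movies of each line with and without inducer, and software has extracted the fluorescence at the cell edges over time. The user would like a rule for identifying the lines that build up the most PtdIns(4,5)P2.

Measure the lipids directly in all ten lines, whatever their movies show. The reason follows from how each signal arises.

Edge fluorescence reports bound sensor, and binding requires accessible lipid. The kinase's product may be occupied by endogenous proteins or turned over too quickly. The cause is unsettled, but root PH(PLC) can remain cytosolic through a massive accumulation. Longer or sharper movies cannot recover binding that never happened, so a flat trace cannot exclude a line.

Extraction does not depend on sensor binding. Give induced and mock seedlings, including the parent, ³²P-orthophosphate for about 20 hours, with at least three replicates. Run the extracts on thin-layer plates and phosphorimage them. Each spot scales with uptake and recovery, so cancel those factors by division:

F = PtdInsP2 signal / total phospholipid signal.

Then calculate F(induced)/F(mock). Because the kinase consumes PtdInsP, PtdInsP2/PtdInsP should climb too. Select lines with normal mock levels in which both increases reproducibly exceed the parent's.

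Substrate consumption also gives the chips a job. Film PH(FAPP1), a PtdIns4P sensor, leaving the plasma membrane as corroboration, although it is uncalibrated for ranking.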